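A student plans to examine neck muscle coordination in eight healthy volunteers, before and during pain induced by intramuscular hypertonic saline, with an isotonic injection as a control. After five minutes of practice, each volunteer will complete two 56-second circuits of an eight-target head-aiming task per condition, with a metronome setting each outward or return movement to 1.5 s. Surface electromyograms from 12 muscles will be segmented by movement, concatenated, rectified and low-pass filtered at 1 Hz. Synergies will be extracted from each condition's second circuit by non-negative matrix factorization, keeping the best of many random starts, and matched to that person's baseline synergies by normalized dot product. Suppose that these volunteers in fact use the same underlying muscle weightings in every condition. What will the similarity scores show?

The scores will be high, roughly 0.9 or above for most matched synergies, and about the same for the isotonic and painful conditions. They will fall a little short of 1 because each extraction contains some noise.

Factorization describes the 12 EMG envelopes as a few fixed muscle weightings multiplied by activations that vary over time. If the weightings are unchanged, each condition supplies a new sample of the same structure. Pain could alter how strongly or when a synergy is recruited without much affecting the score, because the normalized dot product compares only the direction of the weighting vectors.

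It is reasonable to ask whether one circuit is enough to recover those vectors. It would be too little if it left some synergies barely used, or if noise rivalled the task-related signal. Here, a circuit contains 16 movements covering all eight targets, or 24 seconds of movement. After filtering at 1 Hz, that gives roughly 50 independent samples per muscle. This is modest, but the large, direction-dependent changes in neck muscle activity should be enough to define a handful of synergies. Every condition also samples the same targets at the same pace, so the extractions see closely comparable data.

The rest of the procedure keeps the scatter small. Practice and use of the second circuit reduce learning effects, smoothing removes much of the random EMG fluctuation, and multiple starts make a poor local solution unlikely. Comparing each person with their own baseline avoids differences in anatomy and electrode placement. A weakly recruited synergy may occasionally match less well, but the isotonic comparison rests on the same amount of data and shows how large that ordinary variation is.

The student should therefore see closely matching synergies throughout, with no systematic drop during pain.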